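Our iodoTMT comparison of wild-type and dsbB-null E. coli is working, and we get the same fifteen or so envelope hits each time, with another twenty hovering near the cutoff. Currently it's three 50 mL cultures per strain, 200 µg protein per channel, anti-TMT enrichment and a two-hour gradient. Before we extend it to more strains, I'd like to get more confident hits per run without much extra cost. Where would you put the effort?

I'd put it into biological replication, since three cultures per strain leave borderline hits underpowered. Grow six smaller cultures each and label 100 µg per channel across two balanced sixplexes. Splitting the reagent keeps its cost flat, provided labeling stays complete, and adds only one injection.

First, though, reanalyze your existing runs together using limma with a batch term, which may settle several candidates for free. Also run some unenriched digest from each culture label-free when you can, because substrate degradation in the mutant can mimic or mask redox changes.

Aeration may also be shrinking your differences, since some substrates oxidize in air without DsbA. The gain for dsbB is uncertain, so pilot both strains with glucose in completely filled screw-cap tubes beside an aerated pair, comparing within each condition.

Let those twenty guide further spending. If they're weak or intermittently identified, try an inclusion list and longer injection times, then three high-pH fractions. If they're strong but their ratios still look compressed, narrow the isolation window or use SPS-MS3.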